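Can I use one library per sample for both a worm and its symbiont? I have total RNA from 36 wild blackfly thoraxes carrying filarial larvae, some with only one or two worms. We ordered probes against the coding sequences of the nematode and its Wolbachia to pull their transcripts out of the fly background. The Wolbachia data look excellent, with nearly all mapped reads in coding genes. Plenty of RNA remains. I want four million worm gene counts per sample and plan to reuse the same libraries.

**Best answer:** Keep those libraries for Wolbachia, but capture the worm from new, poly(A)-selected ones. Clean bacterial capture doesn't predict eukaryotic performance. From total RNA, multimapping rRNA can persist and leave only 20-30% of worm-mapped reads countable, with lightly infected flies faring worst. Selecting poly(A) first brings that to about half, provided your transcripts of interest have tails.

Budget with this formula, then allow for duplicates:

Reads = desired counts / (target-mapped fraction × coding fraction).

If a quarter of your reads map to the worm and 0.2 of those are coding, you need 80 million. If selection makes those fractions 0.5 and 0.45, you need about 18 million.

Confirm that the probes match your counting annotation, screen them against worm and fly rRNA, and drop genes overlapping rRNA from the counts. Screening alone may not stop the carryover.

The evidence is thin and labs differ, so pilot your lightest infection. Map to all three genomes together, keep multimappers, and measure the target-mapped, coding, multimapping and rRNA fractions. Recalculate depth, and later subsample the full data to confirm that gene detection levels off.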